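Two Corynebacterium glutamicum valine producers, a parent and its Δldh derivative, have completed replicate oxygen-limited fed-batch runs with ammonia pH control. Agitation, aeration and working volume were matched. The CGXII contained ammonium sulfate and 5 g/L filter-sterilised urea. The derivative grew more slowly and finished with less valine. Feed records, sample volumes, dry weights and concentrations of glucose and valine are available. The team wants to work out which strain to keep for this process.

Most people would first compare titre, yield and volumetric productivity as measured, and here that is correct. The reason follows from how the numbers arise.

Oxygen-limited cells excrete acids, and the controller answers with ammonia. A Δldh strain makes less acid, so it receives less nitrogen. In urea-free CGXII its growth can fall by about half, and urea can restore it, perhaps by supplying nitrogen or CO2, although the evidence is limited. In that setting, a ranking should wait for a urea test. These vessels already received the standard 5 g/L, so omitted urea cannot explain the deficit. The ordinary balances apply.

1. Choose a common elapsed time t. The titre is the valine concentration P at that time, in g/L.

2. Account for the product. Valine either remains in the vessel or leaves in samples, so the net mass made is M = P × V − P0 × V0 + valine withdrawn. Here V is broth volume, and zero marks starting values.

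3. Account for the sugar. Glucose consumed is G = initial glucose + glucose fed − glucose remaining − glucose withdrawn, all in grams.

4. Divide to obtain the yield, Y = M/G. This measures how well the strain uses its feedstock.

5. Calculate volumetric productivity as Q = M/(V × t), using the same volume convention throughout. This measures how well the strain uses vessel time.

6. Calculate each quantity separately for every vessel, then compare strain means against the variation between replicates.

Product formed depends on both the amount of biomass and its activity. Dividing titre by biomass therefore helps to spot candidates whose growth might be restored, but it can also flatter a sparse culture. The final choice rests on P, Y and Q. Keep the parent if its lead exceeds run-to-run variation, unless the derivative offers a yield gain worth the lost output.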